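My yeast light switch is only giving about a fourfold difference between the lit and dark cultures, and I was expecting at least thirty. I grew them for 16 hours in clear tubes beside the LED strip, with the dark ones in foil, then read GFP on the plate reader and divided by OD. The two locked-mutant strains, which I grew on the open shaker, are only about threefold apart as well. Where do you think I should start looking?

Start with the GFP measurement, particularly background subtraction. Your locked mutants are also only threefold apart, which points to the readout or the construct rather than the LEDs or foil.

Uncorrected autofluorescence is my best bet. Yeast and their media, especially YPD, fluoresce in the GFP channel, and dividing by OD doesn't remove that. For example, true signals of 10 and 300 become only fourfold apart if you add a background of 90 to each. Wash the cells into PBS, subtract a buffer blank from both fluorescence and OD, then subtract the fluorescence per OD of a strain without GFP. Read a twofold dilution series too, to check that neither the detector nor the OD reading is saturating.

Next is growth state. After 16 hours the cultures may be well out of log phase, which changes promoter activity, and poorly aerated tubes slow GFP maturation. GFP made in the preculture also lingers. Grow precultures in the dark, dilute to an OD600 of about 0.05, and shake for six to eight hours, harvesting below about 0.8.

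The third possibility is that the construct really has a narrow range. If the off mutant sits well above the GFP-free strain even in foil, it is leaky, so try a weaker promoter for the switch protein and integrate the reporter, particularly if you are using 2-micron plasmids. If the on mutant is barely above background, check the sequence, expression and nuclear localisation instead.

You can separate these in a day by growing both mutants, the lit and dark switch, and the GFP-free strain on the same shaker, then reading each before and after washing. Grow each mutant both lit and in foil, as AsLOV2 cysteine and Jα helix mutants can still respond over hours of light, which could narrow their gap. If a cysteine mutant does, try Q513L and check it the same way, since locking varies between constructs. Flow cytometry, if available, will also reveal a non-expressing subpopulation caused by plasmid loss. Only if the mutants separate well and the switch still doesn't would I turn to light intensity and leaks.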